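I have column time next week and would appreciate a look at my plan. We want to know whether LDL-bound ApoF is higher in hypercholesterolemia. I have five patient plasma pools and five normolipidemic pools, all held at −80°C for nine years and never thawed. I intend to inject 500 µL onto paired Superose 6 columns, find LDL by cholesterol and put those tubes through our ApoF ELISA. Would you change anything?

Extend the ELISA past albumin and add the ApoF peak at about 96 kDa to the LDL peak. Even without thawing, nine years of storage will have moved most of LDL's ApoF there, so your selected tubes could read near zero in both groups.

Calibrate with size standards, total concentration times volume across those two peaks, and divide by 0.5 mL. Keep the intervening 470 kDa HDL-associated peak out, as it appears unaffected. Call the result a reconstruction, since validation is limited, and include fresh plasma, which should show no 96 kDa peak.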